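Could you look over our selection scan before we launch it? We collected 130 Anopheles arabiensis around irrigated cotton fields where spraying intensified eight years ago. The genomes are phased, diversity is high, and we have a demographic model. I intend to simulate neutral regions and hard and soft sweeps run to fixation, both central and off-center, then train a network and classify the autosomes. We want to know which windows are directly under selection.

I would expand the training set first, because some favored alleles are probably still spreading. Your network would call most centered partial hard sweeps linked, and very few soft, so you would dismiss real targets.

Simulate partial hard, partial soft, and an off-center version of each, about 2,000 apiece, stopping at frequencies drawn uniformly between 0.20 and 0.99. Train on all nine classes. You should catch roughly three quarters of partial hard sweeps while largely preserving accuracy on the original classes. Not every group sees this, so test both networks on fresh simulations.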